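A growth arrest that recurs whenever heart-derived cells receive antimycin A is easily mistaken for proof that they need respiration to divide. Yet other lots of this respiration inhibitor may barely affect growth, for reasons unknown. Repeats made with one batch of anything cannot separate its peculiarities from the phenomenon under study.

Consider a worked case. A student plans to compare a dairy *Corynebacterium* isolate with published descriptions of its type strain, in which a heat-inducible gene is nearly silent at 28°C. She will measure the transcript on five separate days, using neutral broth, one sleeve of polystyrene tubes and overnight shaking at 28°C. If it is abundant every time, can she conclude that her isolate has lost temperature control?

Her repeats sample five days but only one batch of vessels, so any influence of that batch would recur as faithfully as a genetic trait. The sleeve corresponds to the antimycin lot, and a normal isolate could be reported as deregulated.

Vessels can have such an influence. In *Rhodococcus equi*, some plastic tubes raise the normally low vapA transcript at 30°C about 70-fold over glass. The effect is unexplained and varies among lots of one product. For her organism, it is only a possibility to test.

She should establish the 28°C baseline in glass, including starters, with three independent cultures each of the isolate and the type strain. Several tubes from her sleeve should run alongside, matched for fill, shaking and growth phase. High expression confined to plastic would disqualify that lot. She should claim a strain difference only if it holds in glass.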